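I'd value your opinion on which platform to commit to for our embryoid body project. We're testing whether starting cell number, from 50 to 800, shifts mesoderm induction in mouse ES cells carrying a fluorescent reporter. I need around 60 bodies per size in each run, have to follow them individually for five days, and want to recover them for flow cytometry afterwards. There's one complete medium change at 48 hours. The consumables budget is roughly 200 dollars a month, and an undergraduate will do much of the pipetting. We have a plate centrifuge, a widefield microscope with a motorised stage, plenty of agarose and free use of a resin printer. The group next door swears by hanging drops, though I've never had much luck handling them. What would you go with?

I'd use agarose microwells cast from your own molds. Five sizes means 300 bodies per run, and arrays keep them cheap, indexed for imaging and easy for an undergraduate to feed.

Print a master, wash and cure it thoroughly, and make a silicone stamp from it, since resin can leach toxins. Cast 2% agarose wells about 800 µm wide and 1 mm deep, equilibrate in medium, seed one size per gel and spin at 100 g for 3 minutes. Loading varies, so image each well's starting number. Demolding can roughen walls and strand cells, so check several wells per batch from rim to floor, exclude stranded cells, and confirm by counting nuclei in a few early aggregates. Practise changing medium slowly from the edge, then flush out and pool each size for flow.

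If many cells lodge on the walls, bodies swap wells or shared medium is a concern, use 96-well U-bottom plates treated with anti-adherence rinse. I'd skip hanging drops, given that complete medium change.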